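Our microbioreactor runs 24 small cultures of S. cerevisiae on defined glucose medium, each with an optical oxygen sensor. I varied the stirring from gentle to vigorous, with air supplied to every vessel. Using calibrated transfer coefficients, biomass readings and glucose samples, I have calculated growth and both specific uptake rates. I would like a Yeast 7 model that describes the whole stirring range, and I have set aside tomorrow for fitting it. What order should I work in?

The usual order is to constrain both uptakes, maximize growth and tune ATP maintenance to absorb the error. Here that risks hiding a network fault inside a fitted parameter. Yeast 7 contains an unsupported mitochondrial aspartate transport reaction, r_1117, which permits a loop that boosts growth when glucose uptake is high relative to oxygen uptake. Enough maintenance to correct your gently stirred vessels would drag down the vigorously stirred ones.

Start by giving r_1117 bounds of (0, 0) in every simulation, leaving the genuine aspartate-glutamate exchanger open. Fix glucose exchange (r_1714) and oxygen exchange (r_1992) at the negatives of your uptake rates. Solve both the edited and original models, and graph their growth errors against the glucose-to-oxygen ratio. Expect the edit to lower the high end and barely move sound predictions.

If the high end is still inflated, run parsimonious flux balance analysis on the worst vessel, which minimizes total flux while preserving optimal growth. Check reactions in any high-flux loop against their proteins' documented functions. Close unsupported ones singly, rerunning all vessels each time. Fit maintenance last.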